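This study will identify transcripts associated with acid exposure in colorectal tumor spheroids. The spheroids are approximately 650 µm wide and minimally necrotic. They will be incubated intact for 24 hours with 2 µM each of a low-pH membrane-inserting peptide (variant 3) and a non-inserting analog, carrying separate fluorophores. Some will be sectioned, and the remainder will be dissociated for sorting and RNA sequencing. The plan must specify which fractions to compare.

Fraction assignment will assume that the strongest specific pHLIP signal comes from the core. Treating bright cells as peripheral, as one would with a penetration-limited stain, would reverse their assigned positions. Day-long labeling favors the acidic interior, probably because inserted peptide is retained.

We will first verify this locally, since the pattern is established in only one line. Washed spheroids will be fixed in 4% paraformaldehyde, and 5 µm equatorial cryosections will be profiled in 20 µm bins after background subtraction. We expect a moderate rim carrying both peptides, a minimum near 50-100 µm, and a much brighter core carrying only active peptide. A dim core will prompt changes to incubation time and spheroid size before sequencing.

After spectral compensation, we will sort pHLIP-positive, control-negative cells as the acid-exposed fraction and compare their expression with that of pHLIP-negative cells. Double-positive cells will be excluded, because gating on pHLIP alone would admit nonspecifically labeled rim cells. Enrichment of oxidative phosphorylation and fatty acid metabolism transcripts will count as indirect support.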